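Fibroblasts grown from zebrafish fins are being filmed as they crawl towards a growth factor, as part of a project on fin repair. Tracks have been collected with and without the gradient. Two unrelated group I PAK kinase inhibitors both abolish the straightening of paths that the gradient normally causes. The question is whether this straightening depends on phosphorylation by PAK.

Both drugs leave PAK protein behind, and inactive PAK may become a scaffold that overstimulates PI3K. Hence, for either drug, observed defect = lost catalysis + possible PI3K excess.

Evidence for that second term varies between labs, so check phospho-AKT/total AKT, cortactin rings and spreading in your fin cells. Then remove it by inhibiting PI3K.

Let R be persistence (displacement/path length, equal durations) with the gradient minus without. Provided R survives PI3K inhibition alone, calculate R(PI3K inhibitor) − R(PI3K plus PAK inhibitor), verifying both blocks. Near zero, catalysis is dispensable under those conditions. A remaining gap supports a requirement.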